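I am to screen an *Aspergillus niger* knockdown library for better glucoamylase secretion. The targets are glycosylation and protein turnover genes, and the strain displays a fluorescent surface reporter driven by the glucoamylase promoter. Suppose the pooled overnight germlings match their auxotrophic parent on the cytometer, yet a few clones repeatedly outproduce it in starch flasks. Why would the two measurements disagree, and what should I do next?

I can only detect differences that exist when I sample. In *Trichoderma reesei* with a cellulase-promoter surface reporter, this kind of library can resemble its parent as 13-hour germlings despite containing hypersecretors. Protoplasts made after 72 hours on cellulose can still fluoresce and reveal a brighter group.

The reason is unsettled. Perhaps these pathways affect the reporter only under heavy secretion, or perhaps transformants with a restored marker just grow better than an auxotroph. For my *Aspergillus*, the same blind spot is a possibility to test, and both the timing and the signal surviving digestion could differ.

I will grow the pool and a marker-matched parent on starch until production is strong, digest their walls in osmotically stabilized buffer, filter, and compare protoplasts of similar size. If a brighter group appears, I will sort it singly, regenerate it and assay glucoamylase per unit of mycelial protein. Since sorting has no proven advantage over chance, I will compare about 20 bright clones with 20 random ones. I am keeping the library, and flasks will decide which clones advance.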